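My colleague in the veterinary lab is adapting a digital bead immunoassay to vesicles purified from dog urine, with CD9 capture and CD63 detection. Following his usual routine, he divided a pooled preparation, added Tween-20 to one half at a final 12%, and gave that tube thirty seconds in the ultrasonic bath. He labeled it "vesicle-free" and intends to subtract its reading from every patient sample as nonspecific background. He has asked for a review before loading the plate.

That tube should not be used as background, because it could read higher than the untreated half. Concentrated Tween-20 can boost a two-marker signal two- to threefold, probably by producing extra fragments with both proteins still aboard. Thirty seconds of sonication cannot be trusted to eliminate them. Subtracting the result could make real samples appear negative.

He should start again with fresh, matched aliquots, omit the detergent and sonicate for roughly 20 minutes while keeping them cold. To find the right duration for his equipment, he should compare 0, 5, 10, 20 and 30 minutes, loading the same amount each time alongside a blank. The surviving share of signal is (treated − blank)/(untreated − blank), using average enzymes per bead. The first time point on a plateau near the blank becomes his control. Ideally, individual CD9 and CD63 assays would then rule out antigen damage.

This advice draws on scant evidence from plasma vesicles and another antibody pair, so those checks matter especially for canine urine.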